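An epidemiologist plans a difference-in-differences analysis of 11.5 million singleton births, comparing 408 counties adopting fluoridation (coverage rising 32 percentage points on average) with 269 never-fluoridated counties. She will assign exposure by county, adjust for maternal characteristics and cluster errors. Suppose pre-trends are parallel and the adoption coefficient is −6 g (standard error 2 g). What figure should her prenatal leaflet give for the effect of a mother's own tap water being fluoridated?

Difference-in-differences estimates an individual treatment effect most directly when everyone in the treated group switches from unexposed to exposed. Counties lack that property, because they contain several water systems and private wells. Here adoption changes the supply of only about 32% of residents, so the −6 g averages newly exposed mothers with a majority whose water did not change. Parallel trends, covariate adjustment and clustering do not undo this dilution.

Its size is substantial. Dividing by the coverage change gives −6/0.32, or about −19 g. The standard error scales to about 6 g, giving a 95% interval of roughly −31 to −7 g, ignoring uncertainty in coverage.

That scaling could mislead if coverage among pregnant women differed from overall coverage, or if adoption affected birth weight through other routes, such as simultaneous changes in water treatment. However, maternal coverage would have to approach 100% for −6 g to be right, and nothing given suggests another route. The 32 points should be weighted like the birth analysis and measured relative to control counties.

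The leaflet should therefore give an estimated average reduction of about 19 g, plausibly 7 to 31 g, for mothers whose own supply becomes fluoridated. It should explain that this is inferred from county data and amounts to roughly 0.6% of typical birth weight. The 6 g figure describes county adoption and understates the household effect about threefold.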